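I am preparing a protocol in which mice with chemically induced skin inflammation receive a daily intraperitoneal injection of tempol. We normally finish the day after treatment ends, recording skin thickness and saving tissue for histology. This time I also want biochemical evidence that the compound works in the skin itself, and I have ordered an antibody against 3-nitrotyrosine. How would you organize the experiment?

The most important change is to take the blot samples about 30 minutes after an injection. Nitrotyrosine does not keep a running total of protection. In imiquimod-inflamed skin it declines quickly after tempol and is back at the diseased level a day later, even in animals that are improving. Your normal finish could miss the whole effect.

1. Set up healthy, inflamed vehicle and inflamed tempol groups.

2. Add a dose on the final day, recording thickness first. If an acute dose might alter your other measurements, use a separate blot cohort and collect it after its last regular injection.

3. Give vehicle on an identical timetable, and keep the time since the last skin application equal across groups.

4. Space the injections by the time one dissection takes. Euthanize every mouse at its own 30-minute mark, then excise and snap-freeze the skin without delay.

5. If persistence matters, collect additional tempol and vehicle mice 24 hours after dosing.

6. Prepare homogenates in 2% SDS with protease inhibitors, and blot about 50 µg of protein. Measure the complete lane against GAPDH, as the modification occurs on many proteins.

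7. Verify that inflammation raises the signal in vehicle mice, and then compare drug with vehicle separately at each interval.

Suppression seen only in the early samples indicates a real but temporary action, so always state the interval. Do not count on other markers to replace this design. In the imiquimod model, carbonyls may rise without responding to tempol, and 4-hydroxynonenal adducts may not rise appreciably.

The support for this timing is limited and comes from male mice, and neither the maximum nor the length of the effect is known. You can check your own model with a pilot covering an early, a middle and a pre-dose collection.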